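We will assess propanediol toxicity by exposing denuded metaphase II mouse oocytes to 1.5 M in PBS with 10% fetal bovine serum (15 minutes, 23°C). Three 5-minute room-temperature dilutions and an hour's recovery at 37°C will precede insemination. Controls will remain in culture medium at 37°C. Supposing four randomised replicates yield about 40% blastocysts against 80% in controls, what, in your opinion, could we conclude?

A fall from 80% to 40% blastocysts, if consistent across four randomised replicates, suggests that the propanediol treatment substantially impairs the oocytes.

Only the treated group spends about 30 minutes at room temperature, so could cooling explain the loss? It would have to halve development by itself. Cooling can partly disassemble the meiotic spindle, but this exposure is mild and brief, and mouse spindles reassemble well during an hour at 37°C. Mouse oocytes generally tolerate such handling with little loss of competence. A room-temperature buffer control would make the comparison tidier, but is unlikely to account for much of a 40-point gap. By contrast, 15 minutes in 1.5 M propanediol is a substantial exposure, capable of raising intracellular calcium and triggering zona hardening or premature activation.

The straightforward conclusion holds. Adding and removing 1.5 M propanediol under these conditions harms mouse oocytes, roughly halving their blastocyst yield even without freezing.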